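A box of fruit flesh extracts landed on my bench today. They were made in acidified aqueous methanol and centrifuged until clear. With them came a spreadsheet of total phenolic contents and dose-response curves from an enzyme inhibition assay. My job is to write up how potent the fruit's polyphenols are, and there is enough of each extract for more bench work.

Normally I would quote IC50 in gallic acid equivalents, but that credits polyphenols with everything dissolved. Clarified apple extracts keep substantial thaumatin-like protein, and that fraction inhibits monoamine oxidase A by itself. Other fruits need their own check.

So first I'll run reducing 15% SDS-PAGE on 20–35 mg flesh equivalents and stain with Coomassie, remembering that apple's band lies near 33 kDa. If protein shows, I'll remove it by gel filtration, collecting beyond one column volume for the sticky polyphenols. Once those pools prove band-free, I'll remeasure their phenolics and assay them beside the protein, crude extract and matched blanks.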